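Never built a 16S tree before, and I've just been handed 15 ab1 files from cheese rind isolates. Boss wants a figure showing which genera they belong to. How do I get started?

Identify the isolates by database search first, then build the tree around their closest named relatives.

1. Open the ab1 chromatograms in UGENE, trim the messy ends and export as FASTA, merging any forward and reverse pairs. Double peaks throughout usually mean a mixed culture, so restreak and resequence.
2. BLAST each against NCBI's 16S ribosomal RNA database. Above about 95% identity over 700 bases supports a genus, provided other genera match less well.
3. Download two or three type strain matches per isolate, plus an outgroup such as Aquifex.
4. Align everything with MUSCLE in MEGA, checking orientation, and trim to the shared region.
5. Build a maximum likelihood tree with the suggested model and 1,000 bootstraps.
6. Root it and colour by genus in iTOL, showing support of 70% or more.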